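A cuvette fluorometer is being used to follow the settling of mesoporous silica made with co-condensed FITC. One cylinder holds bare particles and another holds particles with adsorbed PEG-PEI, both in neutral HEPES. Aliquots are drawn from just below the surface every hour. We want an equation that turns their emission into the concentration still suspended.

Most people would apply one bare-particle calibration. But signal = blank + b × c, where c is concentration and b is that formulation's brightness. The shared curve therefore returns R × c, where R = (coated − blank)/(bare − blank) at equal silica concentration. Despite its positive charge, PEG-PEI can dim fluorescein roughly 5- to 20-fold. Evidence is limited, so measure R.

Dissolving the silica gives all the dye a common environment. Rock aliquots and each formulation's own standards overnight in 1 M NaOH, then read at 490 nm excitation and 520 nm emission. Now c = (signal − blank)/slope.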